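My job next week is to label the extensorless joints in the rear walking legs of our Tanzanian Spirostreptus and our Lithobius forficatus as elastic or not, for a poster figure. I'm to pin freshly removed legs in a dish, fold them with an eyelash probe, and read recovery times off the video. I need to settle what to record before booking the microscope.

I expect every fresh leg to flick straight, which won't help me label anything, because enclosed hemolymph could do that as well as a spring. The species separate on dissection. Losing the coxa slows the millipede to seconds, and its single joints stay bent, while the centipede's still rebound.

So I need time to cut out each joint, halving the segments on both sides, and film it with neither end sealed. Pressure can't act there. I'll book a longer session and put “elastic” only beside joints that rebound that way.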